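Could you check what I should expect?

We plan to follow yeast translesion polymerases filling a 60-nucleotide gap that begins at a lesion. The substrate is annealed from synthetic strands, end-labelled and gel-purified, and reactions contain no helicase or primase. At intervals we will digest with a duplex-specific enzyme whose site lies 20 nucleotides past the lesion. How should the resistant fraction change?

**Reply**

Reading a gap from resistance alone can mislead if another species also escapes cutting. In reconstituted replication, some lagging-strand daughters survive a cut at this distance, for unknown reasons, and get counted as gapped leading-strand daughters.

That confusion requires a fork making both daughters. Your substrate is annealed and nothing builds a fork, so there are no lagging-strand daughters. Use your single site and quantify cut and uncut label as usual. The substrate should start resistant, and that fraction should fall as synthesis passes the lesion and makes the site duplex.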